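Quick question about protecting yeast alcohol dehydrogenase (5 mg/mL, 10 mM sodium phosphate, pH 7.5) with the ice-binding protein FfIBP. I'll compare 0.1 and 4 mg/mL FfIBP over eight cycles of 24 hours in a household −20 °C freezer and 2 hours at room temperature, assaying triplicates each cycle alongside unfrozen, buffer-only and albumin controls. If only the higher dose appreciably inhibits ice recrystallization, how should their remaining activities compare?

Your assay measures how much enzyme still works, so it responds to ice recrystallization only insofar as that contributes to inactivation. Slow freezing and repeated day-long holds in a household freezer give crystals ample opportunity to grow, and eight cycles allow modest differences in damage to accumulate.

If ice control contributed nothing, the higher dose could still help simply as extra protein, by occupying interfaces or softening the acidification of freezing sodium phosphate. That effect can dominate with very dilute enzyme, but yours is already at 5 mg/mL and supplies much of that protection itself. The low dose adds only 2% to total protein, and the high dose less than doubles it. Albumin at 4 mg/mL will show how much this is worth. The same self-protection could narrow all the differences, although it would erase them only if the buffer-only tubes lost very little over all eight cycles.

FfIBP might also be inactivated by the cycling, which would hide its benefit. It would have to lose most of its activity early for the high dose to behave like one fortyfold lower. That is unlikely for a compact protein that normally functions in ice, and two hours at room temperature is mild treatment. I would not expect it to change the ranking.

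The 4 mg/mL tubes should therefore retain more activity than the 0.1 mg/mL tubes, with the gap clearest in later cycles. The low dose should stay near buffer-only, while the high dose should lie closer to the unfrozen control, though the size of the gap cannot be predicted from recrystallization inhibition alone. Any advantage over mass-matched albumin is the part you can reasonably attribute to FfIBP's action on ice.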